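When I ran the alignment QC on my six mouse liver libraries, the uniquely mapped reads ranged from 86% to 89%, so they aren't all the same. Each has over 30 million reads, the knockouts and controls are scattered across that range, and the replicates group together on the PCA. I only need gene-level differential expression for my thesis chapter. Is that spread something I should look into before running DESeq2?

No, that spread is normal, and you can go ahead with DESeq2. Unique mapping of 86 to 89% is good for mouse liver, and a few percentage points of variation is expected from small differences in RNA quality, residual rRNA and library preparation. It doesn't track with genotype, your replicates cluster, and 30 million reads is ample for gene-level analysis. DESeq2's size factors will handle the differences in depth, so keep all six libraries and leave mapping rate out of the model.

For the run itself:

- Supply raw counts, or use tximport if you quantified with Salmon or RSEM.
- Keep genes with at least 10 counts in at least three samples, assuming three mice per group.
- Use genotype as the design, adding sex or batch only if it varies and isn't confounded with genotype. Set the controls as the reference level so that positive fold changes mean higher in the knockout.
- Call significance at an adjusted p value below 0.05, setting alpha to 0.05 in results(), and use lfcShrink for ranking and plots.

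Don't be alarmed if the knocked-out gene still has counts, since deleting one exon often leaves the rest of the transcript detectable. For the thesis, one sentence is enough: "All libraries contained over 30 million reads, of which 86 to 89% mapped uniquely."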